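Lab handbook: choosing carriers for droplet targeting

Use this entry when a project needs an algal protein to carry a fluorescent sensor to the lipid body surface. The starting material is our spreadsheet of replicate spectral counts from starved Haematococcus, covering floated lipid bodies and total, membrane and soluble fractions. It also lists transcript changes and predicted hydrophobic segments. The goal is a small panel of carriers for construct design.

These counts come from harshly ground cells, whose fractions probably contaminate one another. Genuine coat proteins can appear wholly unenriched.

1. Accept batches with intact stained droplets and abundant coat marker. Its ratio cannot reliably grade batches or set cutoffs.
2. Divide counts by length, normalize each sample to one, and average, because longer proteins yield more spectra.
3. Choose the most abundant reproducible proteins, excluding obvious contaminants. Retain unenriched, uninduced or anchorless ones, since true residents can be any of these.
4. Confirm targeting with a lipid stain before attaching sensors, because this ranking remains provisional.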